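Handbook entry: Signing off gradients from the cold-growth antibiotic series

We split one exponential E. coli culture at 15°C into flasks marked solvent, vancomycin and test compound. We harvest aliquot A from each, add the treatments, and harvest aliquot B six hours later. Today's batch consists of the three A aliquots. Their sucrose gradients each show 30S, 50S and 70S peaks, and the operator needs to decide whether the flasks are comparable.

Compare the peak areas as usual, and accept the flasks if they agree within normal run-to-run variation.

1. Confirm the aliquot letter on the tubes. About one generation in vancomycin in the cold can add a particle near 40S that resembles a ribosomal precursor, although the evidence is sparse and lysis is only a suspected cause. The A aliquots were collected before dosing, so this cannot affect them.

2. Subtract a blank gradient, because the sucrose solution can contribute a sloping background.

3. Align the traces on 70S, because small differences in pouring and collection shift the peaks.

4. Integrate 30S, 50S and 70S with common boundaries, and divide each area by their sum. This corrects for unequal loading.

5. Compare these proportions across flasks. Rerun any outlier, because handling is the likeliest source of differences among untreated portions of one culture.

6. File the traces as the starting profiles. They need no isotope chase or protein analysis, because there is neither drug exposure nor an unexplained particle to investigate.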